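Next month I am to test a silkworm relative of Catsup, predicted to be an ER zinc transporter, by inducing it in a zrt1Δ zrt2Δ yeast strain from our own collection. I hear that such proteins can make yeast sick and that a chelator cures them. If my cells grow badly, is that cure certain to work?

Both my protein and my strain background differ from the established case. TPEN rescues ZHY3 carrying pYES2 with Drosophila Catsup, where too much cytosolic zinc limits growth despite defective uptake. That makes it my best bet here, though no certainty, and means sickness needn't signal failed transport.

I'll check by spotting beside empty vector on inducing medium alone, with 20 µM TPEN, and with 3 mM ZnCl₂. Should neither additive help, I'll examine expression and a transport-dead mutant. The construct stays, and real gains in its own growth on TPEN, plus selective harm from zinc, will go down as consistent with zinc entering the cytosol.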